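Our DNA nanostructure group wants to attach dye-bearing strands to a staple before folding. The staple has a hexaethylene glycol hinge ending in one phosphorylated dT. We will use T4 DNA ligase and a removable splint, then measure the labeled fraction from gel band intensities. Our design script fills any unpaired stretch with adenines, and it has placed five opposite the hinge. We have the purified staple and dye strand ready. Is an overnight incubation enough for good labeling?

Override the script first, because extra time is unlikely to make up for that splint. Five stacked adenines put the junction nearly 28 Å away, while the hinge typically spans about 19 Å and cannot stretch beyond 24.5 Å.

Set the unpaired stretch to two bases, which match that typical span, and choose thymidines. If your layout demands five, thymidines matter even more, since they can loop out where adenines tend to stay stacked. That picture comes from yields and geometry in a short model junction, so check neighboring lengths on your staple.

Combine 3.3 µM staple, 4 µM ligase and 1.25 equivalents each of splint and dye strand at 20°C. Hold ATP to 33 µM or below to avoid stranding adenylated staple. Run samples from several times up to 20 hours on a denaturing gel, and stain it so that unlabeled staple and adenylate show too.

Calibrate your dT separately, as it can be much slower than dC or dG even with a good spacer. It can also ligate efficiently opposite G, so don't use that pairing as your negative control.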